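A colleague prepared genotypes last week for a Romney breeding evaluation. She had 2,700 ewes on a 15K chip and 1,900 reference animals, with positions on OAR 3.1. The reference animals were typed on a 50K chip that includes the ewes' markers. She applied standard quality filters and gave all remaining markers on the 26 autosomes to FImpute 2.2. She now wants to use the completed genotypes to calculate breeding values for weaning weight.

Submitting every filtered marker is the usual approach, and its weakness appears when the reference is whole-genome sequence. A few megabases packed with sequence variants but nearly bare of array markers can then impute badly or halt FImpute for the chromosome. With this software and assembly, 70–74 Mb on chromosome 10 would be the first concern.

Her reference, however, is a 50K chip. Its markers were selected for fairly even spacing, at roughly twenty per megabase, and no sequence variants enter the job. The pile-up that causes the trouble is absent from her files. Cutting that interval would only throw away usable markers, and there is no sequence density to screen.

Her setup is right as it stands. She should finish with the ordinary checks: confirm that allele coding agrees between chips, read the log for parentage conflicts, and mask some withheld reference animals to 15K to estimate accuracy. If those are satisfactory, she can build the genomic relationship matrix from all retained markers and calculate the breeding values.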